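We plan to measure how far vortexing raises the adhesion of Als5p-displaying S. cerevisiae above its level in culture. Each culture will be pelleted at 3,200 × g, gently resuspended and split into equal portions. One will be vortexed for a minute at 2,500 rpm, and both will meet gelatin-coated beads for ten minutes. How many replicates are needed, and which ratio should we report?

Unequal cell numbers would normally be the first concern, but equal portions of one suspension take care of that.

Before counting replicates, observe that the reference sample is itself processed. When preparation delivers some of the stimulus under study, the control has already begun to respond, and the remaining response looks small. In cotton seedlings, the bacteria used to deliver reporter genes turn on wound-responsive transcription, and can mask the very stress regulation being investigated.

Here the stimulus is force, which probably gathers Als5p into high-avidity patches, and harvesting supplies it to both portions. Vortexing would still increase binding, so the experiment would seem to work. However, if gelatin beads behave like albumin-coated ones, it would show roughly 1.6-fold activation where the full rise is nearer 2.7-fold. No amount of replication recovers the difference.

Pelleting and gently resuspending just once can raise initial adhesion about 1.7-fold, so the denominator must come from cells that were never centrifuged. Grow them in synthetic medium with 50 mM MOPS at pH 5.5, and assay in that medium. Prepare untouched cells (U), spun and resuspended cells (S), and cells spun, resuspended and vortexed (V), each in triplicate from at least two cultures. Report V/U as total inducibility, S/U as the effect of pelleting, and U as the baseline.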